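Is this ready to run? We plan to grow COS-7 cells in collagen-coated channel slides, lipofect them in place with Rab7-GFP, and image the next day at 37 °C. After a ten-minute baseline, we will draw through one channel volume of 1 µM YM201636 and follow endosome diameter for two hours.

Best answer: Not quite, because you rely on one exchange to separate two treatments. Liquid near a channel's walls is replaced slowly, so the incoming compound meets whatever came before, and the two may be incompatible.

Your pair is a suspect one. In dishes, YM201636 can readily precipitate with transfection reagents, for unknown reasons. I would suspect the same in channels, where a lower dissolved dose could make swelling seem misleadingly slow. Seeing vacuoles wouldn't exclude that, as even 100 nM causes mild ones in HeLa cells over four hours.

Before the baseline, wash at least three times with warm complete medium, keeping the channel filled, and treat controls identically. Make up the drug in fresh medium. That wash count is only a working precaution from dishes, so pilot it: look for particles against a transfected vehicle channel, and compare swelling in mock-transfected and untransfected channels. If particles appear or the mock cells lag, wash more before raising the dose.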